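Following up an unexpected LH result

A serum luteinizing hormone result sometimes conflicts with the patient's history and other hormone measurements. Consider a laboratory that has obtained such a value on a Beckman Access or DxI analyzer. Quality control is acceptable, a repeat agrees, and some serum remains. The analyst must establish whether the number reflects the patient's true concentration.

Most analysts would first use a heterophile blocking tube and trust the new value. With this assay, however, blocking can introduce an erratic positive error. Although most sera change little, an appreciable minority read two to forty times higher.

Begin instead by measuring untreated serum on another platform, such as Roche Cobas. If tubes are used, compare treated with untreated aliquots on both systems, and reject increases exclusive to Beckman as probable artifacts. Documentation is limited and products may differ, so laboratories should check their own tubes with several interference-free specimens.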